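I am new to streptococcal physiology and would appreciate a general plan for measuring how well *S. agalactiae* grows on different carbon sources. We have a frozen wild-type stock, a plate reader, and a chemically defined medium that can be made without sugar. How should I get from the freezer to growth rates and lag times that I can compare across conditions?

Keep the cells out of defined medium until the last moment. Adapting them in it seems sensible, but one to three overnights can select mutants of *fabT*, the gene for the fatty acid synthesis repressor. You could then overestimate growth or get replicates that disagree.

Start at least three colonies in separate Todd Hewitt overnights. Refresh them in that broth to an OD600 near 0.4 and freeze a pellet of each. Wash twice with your sugar-free medium, then inoculate every condition, including a no-sugar control, at about 0.05.

Take rates from the linear part of log OD, omitting the first doubling or two, and list lag separately. If no stable slope emerges, allow two or three preliminary doublings in defined medium that same day.

Sequence *fabT* from the pellets and from whole endpoint cultures. Double or overlapping peaks reveal mixtures, although variants under roughly 15–20% may go unseen.

Support for this precaution is limited to one strain background and recipe. If your own triplicates stay wild type after one and three passages in both media, defined-medium starters are reasonable.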